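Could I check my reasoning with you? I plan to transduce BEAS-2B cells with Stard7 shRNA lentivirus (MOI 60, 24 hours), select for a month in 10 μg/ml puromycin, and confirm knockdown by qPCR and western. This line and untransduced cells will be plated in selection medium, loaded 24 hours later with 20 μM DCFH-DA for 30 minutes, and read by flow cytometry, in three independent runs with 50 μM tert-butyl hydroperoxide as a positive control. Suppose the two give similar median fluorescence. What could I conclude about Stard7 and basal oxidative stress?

My first thought is that the knockdown line has been through a lot that the comparator hasn't: a high viral dose, a hairpin with possible off-targets, and a month of selection. Any of those could shift oxidant levels. To produce a false match, though, they would have to offset the Stard7 effect quite closely, so that alone would only make me word a negative result cautiously.

The plating step is a much bigger problem. Both lines go into selection medium, and the untransduced cells have no puromycin resistance. At 10 μg/ml, their protein synthesis will be shut down, and after 24 hours I would expect many to be dying or detached. Your baseline would come from whatever poisoned cells remain.

Could those still give a usable reading? DCFH-DA needs esterases to cleave it and an intact membrane to retain the product. Dying cells can oxidise more probe as their mitochondria fail, or lose signal as they become leaky. A real increase in the knockdown line could therefore easily be matched by a drug-induced increase in the controls. Gating on live cells won't rescue this, because cells with intact membranes are still exposed to the drug. The peroxide control only shows that the probe responds, and three runs would repeat the same bias.

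I would take the knockdown line off puromycin for a few days, plate everything in drug-free medium, and confirm that knockdown persists. Since you are repeating it, a non-targeting shRNA line selected in parallel would be the best comparator, with a viability dye in every sample.

As planned, similar medians would tell you nothing reliable about Stard7 and basal oxidative stress, because you would be comparing resistant knockdown cells with controls that are being killed.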